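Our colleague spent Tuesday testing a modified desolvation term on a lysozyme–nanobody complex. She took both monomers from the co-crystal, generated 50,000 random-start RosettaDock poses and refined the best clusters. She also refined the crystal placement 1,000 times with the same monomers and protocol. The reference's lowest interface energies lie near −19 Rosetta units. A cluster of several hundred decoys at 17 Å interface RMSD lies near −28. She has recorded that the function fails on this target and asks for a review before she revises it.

Most people would plot interface energy against interface RMSD for both sets and see which basin is lowest. Here that is enough, and her reading is right.

Random-start docking misleads when the native appears to win. The reference begins inside its funnel, whereas a short search must land within about 3–4 Å of a rival funnel for refinement to draw it in. Even 100,000 starts can miss a deeper basin, and neither polishing clusters nor comparing halves of the run excludes one. An apparent pass therefore needs competitors generated by replica exchange before refinement.

Her search, however, has already reached a well-populated basin about nine units below the best reference poses. Further searching might find worse offenders, but it cannot remove this one. A clearly deeper non-native basin establishes failure however it was found.

She can finish in the usual way.

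1. Confirm in the run files that both sets used identical weights and refinement options, as she describes.
2. Calculate every interface energy as the score of the complex minus that of the separated partners.
3. Plot both sets against interface RMSD to the crystal complex, and mark the 17 Å cluster.
4. Inspect a few members to confirm that they represent a different binding mode and that the RMSD does not come from mismatched chain labels.
5. Record the failure, and save those poses with the settings that produced them.
6. Compare the individual energy terms between that cluster and the reference to see what rewards the wrong interface.

Backbone mismatch can also give a native a poor score, but her monomers came from the bound structure, so that explanation does not apply. The verdict concerns this function on this target with fixed backbones. She can begin revising now, and should use replica exchange if a later version appears to pass.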